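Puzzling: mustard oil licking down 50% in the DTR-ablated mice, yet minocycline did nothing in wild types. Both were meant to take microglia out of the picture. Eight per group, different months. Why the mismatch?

The two treatments aren't equivalent. Minocycline leaves microglia in place and only partly dampens their inflammatory responses, which may matter little in a test lasting minutes. DTR ablation kills them, but with a CX3CR1 driver it can also remove DRG and nerve macrophages, even weeks after tamoxifen, and cause sickness or motor problems, any of which could reduce licking.

The mismatch may also be statistical. Eight per group in different months could easily miss a moderate effect, so compare the confidence intervals and control responses first.

I'd rerun both together, blinded and sex-balanced, with about 12 to 15 per group and DT-treated Cre-negative and vehicle controls. With CX3CR1-CreER:iDTR, test three days after the last DT dose, when DRG macrophage numbers should have recovered but spinal microglia remain largely absent. Confirm that with Iba1 in cord and DRG, and check weight and rotarod. For a better second test of depletion, use PLX5622 chow at 1,200 ppm for two weeks, remembering that it also affects macrophages.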